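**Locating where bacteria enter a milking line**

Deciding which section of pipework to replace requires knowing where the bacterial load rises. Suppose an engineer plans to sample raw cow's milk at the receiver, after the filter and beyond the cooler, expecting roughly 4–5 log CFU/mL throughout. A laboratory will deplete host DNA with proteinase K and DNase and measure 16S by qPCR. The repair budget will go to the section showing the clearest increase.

Such a decision rests on Ct differences, and preparation alone can produce one. Laboratories commonly centrifuge milk and then dissolve the sedimented casein with a short exposure to a little EDTA, which binds the calcium in the micelles. In host-depleted raw cow's milk, this reads nearly two cycles later than milk given ten times more EDTA before centrifugation. Using the pellet treatment everywhere weakens the signal along the whole line. Using it at only some points could make sound pipework appear to add bacteria.

The better preparation begins with whole milk. To 45 mL, add 3.0 mL of 0.5 M EDTA at pH 8.0 and 2.0 mL TE buffer. Mix, centrifuge at 13,000 × g for 20 minutes at 4 °C, and remove the fat. The pellet then passes through host depletion and a modified PowerFood extraction, in which lysozyme, mutanolysin and proteinase K precede bead-beating.

The engineer should specify this early addition for all three sampling points, and use those Ct values to choose the section for repair.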